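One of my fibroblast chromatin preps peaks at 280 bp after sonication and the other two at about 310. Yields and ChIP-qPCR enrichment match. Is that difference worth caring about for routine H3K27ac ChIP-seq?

No, that difference isn't worth caring about. Peaks at 280 and 310 bp are both comfortably within the usual 200 to 500 bp range for H3K27ac ChIP-seq, and 30 bp is ordinary variation between sonications. With matching yields and qPCR enrichment, I'd take all three forward. Don't sonicate the longer two again to make them match, since you could lose material or damage epitopes for no useful gain in resolution.

For the libraries, I'd do the following:

- Prepare all three together, with the same starting amount and PCR cycle number. Around 1 to 10 ng of ChIP DNA and 8 to 12 cycles is typical, depending on the kit.
- Use the same bead cleanup throughout, usually about 0.8 to 1.0 times the sample volume after ligation. Avoid tight size selection, which costs library complexity.
- Keep an input from each prep, so that each has a background reflecting its own shearing.
- Aim for roughly 20 to 30 million usable fragments per sample. Paired-end sequencing gives you fragment lengths directly, but single-end is fine if you estimate the extension length for each library.

Adapters add roughly 120 to 140 bp, so expect the finished libraries to run larger than the inserts. PCR and clustering both favour shorter fragments, and the gap may well shrink by the time you have reads. The usual checks of duplication, fraction of reads in peaks and replicate correlation are all you need afterwards.

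In future preps, pay more attention to the shape of the trace than to its exact peak. A substantial fraction above 1 kb, or one experimental condition consistently shearing very differently from another, would be a reason to adjust the sonication.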